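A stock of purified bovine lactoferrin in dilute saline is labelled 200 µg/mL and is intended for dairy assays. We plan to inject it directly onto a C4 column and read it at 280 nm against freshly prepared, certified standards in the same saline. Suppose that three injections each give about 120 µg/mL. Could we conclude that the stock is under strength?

Aged calibrants would be the usual worry, but these are fresh and certified. A shortfall against external standards also suggests loss during preparation, which such standards cannot correct. In dairy assays, food can retain lactoferrin and calcium can hinder its capture on heparin. Labs' recoveries vary, so each food needs a spike check.

Those losses, however, require an extraction or a capture step, and this stock undergoes neither. It reaches the detector by exactly the same route as the standards. The pH 6.0 buffer with urea, salt, EDTA and Tween 20 used for poorly recovered foods would have nothing to rescue. Accept that the stock is under strength, and relabel or replace it.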